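To learn where a chloroplast protein lives, botanists express a fluorescent version in isolated leaf cells. Kept dark overnight, a protein bound for the internal membranes can linger in the surrounding fluid, probably because insertion needs a light-driven proton gradient. A correctly made molecule can thus fall short of its destination.

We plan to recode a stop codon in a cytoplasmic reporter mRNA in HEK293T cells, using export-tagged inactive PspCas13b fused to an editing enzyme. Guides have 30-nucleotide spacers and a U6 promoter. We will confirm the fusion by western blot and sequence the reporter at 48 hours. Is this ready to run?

Not until both partners are accounted for, since the blot verifies only manufacture. Anything stranded in transit contributes nothing at its worksite. Here the guide corresponds to the leaf protein, and the nucleus to the chloroplast fluid. U6 guides stay mostly nuclear even when Cas13 is exported, so editing will understate what the fusion can do. The leaf cells need different incubation conditions, but these cells need a differently made guide. A modified U1 cassette gives capped, exported guides and can roughly triple reporter editing.

1. Start with about 400 bp of human U1 promoter, and make the first transcribed base adenosine.
2. Replace the whole snRNA body, including stem-loop 4 and the Sm site, with the spacer followed by the direct repeat.
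3. Keep the native downstream region, about ten nucleotides, and the 3′ box.
4. Compare U1 and U6 with identical spacers, each against its own non-targeting control.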